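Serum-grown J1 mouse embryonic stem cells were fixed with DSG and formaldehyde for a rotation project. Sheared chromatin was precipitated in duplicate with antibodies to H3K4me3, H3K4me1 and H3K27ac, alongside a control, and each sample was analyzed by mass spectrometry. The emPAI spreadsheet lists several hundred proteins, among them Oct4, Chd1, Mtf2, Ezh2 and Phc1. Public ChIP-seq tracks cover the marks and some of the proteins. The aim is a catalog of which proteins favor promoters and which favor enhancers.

Question 1. How are the first calls made, and which should be distrusted?

Average emPAI over the duplicates and retain proteins at least fivefold above the control. Provisionally call a protein promoter-bound if H3K4me3 scores higher and enhancer-bound if H3K4me1 does, noting the H3K4me3/H3K4me1 ratio.

Then flag every PRC1 and PRC2 subunit as unreliable, whatever its ratio. Here that includes Mtf2, Ezh2 and Phc1. Read an enhancer call for any of them as possible binding around repressed promoters. Label other near ties ambiguous, since equal scores need not mean that a protein binds both kinds of element.

Question 2. Why might Ezh2 get an enhancer call when it binds bivalent promoters?

The antibodies select fragments by their marks, regardless of how a peak is annotated. Ezh2 extends across broad regions around those promoters, where H3K4me3 and H3K4me1 can be similarly low. Its scores should therefore nearly tie, with a slight lean toward H3K4me1. Agreement with Mtf2, or between duplicates, offers no protection because the same chromatin is being sampled. A PRC1 subunit such as Phc1 may lean the other way, so the small margin is more dependable than its direction.

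Question 3. How should the catalog be checked?

For proteins with emPAI of about 0.1 or more, roughly rank the activity of their bound regions as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value together with a near tie fits repressed promoters without proving that location.

Next, correlate binned ChIP-seq signal for each available protein with each mark. View both marks over the full bound region and several kilobases on either side. Choose the near-tie cutoff from the margins of the incorrect calls, and report promoter and enhancer accuracy separately, with and without Polycomb. Support for this pattern is limited to one line and protocol, so there is no universal cutoff to borrow.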